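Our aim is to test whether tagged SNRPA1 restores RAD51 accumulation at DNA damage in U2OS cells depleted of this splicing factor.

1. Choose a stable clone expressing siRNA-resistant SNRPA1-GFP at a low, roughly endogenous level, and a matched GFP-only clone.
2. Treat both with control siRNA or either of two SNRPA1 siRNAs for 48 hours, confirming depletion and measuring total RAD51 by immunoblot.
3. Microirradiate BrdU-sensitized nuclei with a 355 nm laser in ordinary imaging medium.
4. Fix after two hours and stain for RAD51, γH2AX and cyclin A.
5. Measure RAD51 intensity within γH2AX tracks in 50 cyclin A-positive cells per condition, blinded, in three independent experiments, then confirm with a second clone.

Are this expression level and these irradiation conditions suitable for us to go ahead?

The tagged protein's job here is to replace endogenous SNRPA1, so a roughly endogenous level is what I would want. SNRPA1 works with a binding partner in the U2 snRNP, and an excess would probably add little beyond unassembled protein. Dim GFP could be limiting if the aim were to film its recruitment, but the measurement is antibody staining of RAD51 in fixed cells. A tag that impaired function would weaken rescue, and is unlikely to fake it.

BrdU sensitization with a 355 nm laser produces double-strand breaks in U2OS cells, and two hours allows resection and RAD51 loading. It also produces other lesions, but these matter little when the question is whether RAD51 accumulation returns. Ordinary imaging medium doesn't concern me either, since any light it absorbs will be the same across conditions.

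I looked harder at the fact that sensitization depends on replication. Cells short of a splicing factor may cycle slowly, incorporate less BrdU and receive less damage, so restored growth could resemble restored repair. Scoring only cyclin A-positive cells removes the larger problem of G1 cells that would not load RAD51 anyway, and favors cells that replicated during labeling. It doesn't guarantee equal incorporation, but a gross shortfall should be apparent in the γH2AX tracks already being imaged. I regard this as a modest risk that doesn't justify changing the conditions.

Depletion could also lower RAD51 itself through faulty splicing. The total RAD51 blot addresses that, and such a result would change the explanation for a rescue without invalidating it. The stated aim makes no claim that SNRPA1 acts directly at breaks. Two siRNAs and a resistant construct cover off-target effects, while the GFP-only line and second clone cover effects of GFP and clonal peculiarities. Fifty cells scored blind in each of three independent experiments should be enough to reveal a substantial loss and recovery.

I am fairly confident that both the expression level and the irradiation conditions suit this question. Go ahead as outlined.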